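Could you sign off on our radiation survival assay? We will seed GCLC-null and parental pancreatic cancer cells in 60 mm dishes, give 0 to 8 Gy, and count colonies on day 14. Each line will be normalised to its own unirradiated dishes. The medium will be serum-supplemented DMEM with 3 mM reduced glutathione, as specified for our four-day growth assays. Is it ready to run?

Unequal plating efficiency would be the standard objection, and your normalisation handles that, provided that there are colonies to count. But you are borrowing a support medium from a short assay for a long, sparse one. A partial rescue can carry cells through a few divisions and still fail over the many that a colony needs.

Your knockouts depend on the medium to make up for lost glutathione synthesis. Even their unirradiated dishes may be nearly empty, leaving no usable denominator, while blank irradiated dishes could be mistaken for extreme radiosensitivity.

These cells can grow for four days on glutathione alone, yet form almost no colonies. Use 3 mM freshly dissolved reduced glutathione together with 100 µM β-mercaptoethanol throughout. Give both lines the same medium, since thiols can affect radiation responses. Ferroptosis protection is a doubtful substitute, because death can be largely apoptotic, and glutathione ethyl ester can't be trusted to restore the pool.

Findings vary among labs, so run an unirradiated pilot first. Seed 1,000–3,000 knockouts per dish with and without β-mercaptoethanol, count at days 10 and 17, and use those counts to set your medium and seeding numbers.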